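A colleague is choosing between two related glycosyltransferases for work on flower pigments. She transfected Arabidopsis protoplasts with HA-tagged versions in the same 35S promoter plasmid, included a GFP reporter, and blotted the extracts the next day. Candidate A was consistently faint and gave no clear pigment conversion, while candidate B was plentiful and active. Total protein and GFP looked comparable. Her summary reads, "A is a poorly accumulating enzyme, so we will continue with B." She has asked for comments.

The controls support even loading and delivery, but the summary assigns to the enzyme something observed in only one plasmid. A backbone can penalize one coding sequence much more than a close relative. That penalty recurs in every replicate and need not affect GFP. With another backbone, A might accumulate as well as B.

My main request is to put both candidates into a second plant vector before rejecting A or studying its stability. Align the regions from promoter to start codon and select a vector whose 5′ untranslated leader differs. The promoter can remain 35S. Preserve the HA tags and the bases immediately around each start codon.

Next, transfect all four constructs into the same batch of protoplasts, with at least two independent DNA preparations for each, and repeat with fresh batches. Include serial dilutions of extract so that B is unsaturated and A is measurably above background. Divide HA signal by total protein, then compute R = A/B separately for each vector.

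A reproducible change in R should be reported as dependence on the vector. A value near one would overturn the description of A as poorly accumulating. A gap in both vectors would make an intrinsic explanation more credible and warrant measuring mRNA and protein decay.

Then revisit pigment conversion with equal measured amounts of enzyme, using different vectors if necessary. Subtract conversion by control protoplasts, and include a catalytically inactive mutant that accumulates normally. B may still win, since equal abundance does not imply equal activity.

This concern rests on sparse evidence from outside plants, and the leader has not been proved responsible. The proposed experiment will show whether changing vectors matters here. Meanwhile, the summary should name the plasmid and say, "Less A than B accumulated from this vector in Arabidopsis protoplasts. The difference may reflect the constructs and has not been shown to be intrinsic."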